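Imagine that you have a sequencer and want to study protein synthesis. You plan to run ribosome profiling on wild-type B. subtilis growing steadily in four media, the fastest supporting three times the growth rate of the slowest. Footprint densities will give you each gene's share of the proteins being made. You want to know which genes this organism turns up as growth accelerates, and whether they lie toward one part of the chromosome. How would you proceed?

Notice that four conditions from one experiment are being asked to speak for a species. You can certainly draw a line through four points. But compare datasets in this organism, or in E. coli, and between about a third and a half of genes fail to keep the same slope sign, nearly flat ones included. Chromosome-wide patterns vary as well. That could be measurement error, or cells could really respond differently in different environments. We don't yet know.

So your most valuable move is to bring in other people's data. Find wild-type, steady-state profiling or proteomics series, each with a growth range of twofold or more. Get all the conditions you can. Map them to the same genome and express them as copy fractions.

Now work inside one series at a time. Discard genes detected in fewer than half its conditions. Add a pseudocount near the smallest detected fraction; 10⁻⁸ will do. Regress the natural log of the fraction on growth rate, and write down the slope, k, and its standard error, SE. Do it again with zeros treated as missing, in case they are steering the line.

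Then compare. How often do signs match? How widely do slopes scatter? What rank and linear trends with position does each series give?

Only now do you combine. For genes in most series, say three of five, take Σ(k/SE²)/Σ(1/SE²), watching for a small series that dominates through a fluke of tiny errors.

Have you enough conditions? There's no established number. Take 100 random subsets of the pooled conditions at each of several sizes, leaving out series reduced below three. Recompute the consensus and refit the positional association on z-scored slopes. If it's still gaining strength at the end, it hasn't settled. In this species, a clear trend may not emerge at all.

When you write up, claim what the series agree on, show each where they differ, and call the consensus their weighted average. Whatever turns up only in your four media, report as unconfirmed.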